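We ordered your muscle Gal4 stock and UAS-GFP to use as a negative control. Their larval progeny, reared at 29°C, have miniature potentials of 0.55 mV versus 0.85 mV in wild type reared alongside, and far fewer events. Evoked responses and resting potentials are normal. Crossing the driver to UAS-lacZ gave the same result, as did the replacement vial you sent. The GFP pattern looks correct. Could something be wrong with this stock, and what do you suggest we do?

The driver is the likely cause, but the stock is probably not faulty, so another vial won't help. Muscle Gal4 alone can make minis smaller and rarer, especially when warm, while a homeostatic increase in release keeps evoked responses normal. The mechanism is unknown, and an insertion or background effect is also possible.

Cross the driver to your wild type and rear at 29°C and 22 to 25°C, with matched wild-type controls. Improvement when cooler suggests Gal4 dose, though minis can remain small at 25°C. Stain for GluRIIA to check receptor loss, and measure input resistance to exclude leaky muscle.

If cooler rearing helps and expression suffices, use it. Otherwise, outcross for five generations or try another driver, such as C57 or 24B, testing it alone first because it may do the same. Judge transgenes against the driver control, without also requiring a difference from wild type, since losing compensation can return quantal content to wild-type levels. Avoid the present conditions for homeostasis experiments, as compensation appears already engaged and heat can limit it further.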